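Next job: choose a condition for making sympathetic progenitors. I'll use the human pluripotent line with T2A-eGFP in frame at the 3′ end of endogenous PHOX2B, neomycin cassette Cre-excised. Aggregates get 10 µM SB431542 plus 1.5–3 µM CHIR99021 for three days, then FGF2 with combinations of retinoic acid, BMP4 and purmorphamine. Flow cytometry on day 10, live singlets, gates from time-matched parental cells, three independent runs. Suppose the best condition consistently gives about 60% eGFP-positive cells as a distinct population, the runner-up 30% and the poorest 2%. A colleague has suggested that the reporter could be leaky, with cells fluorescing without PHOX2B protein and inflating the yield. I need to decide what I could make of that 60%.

The cytometer detects eGFP, which here is made by ribosomes that have just translated the endogenous PHOX2B coding sequence. T2A then separates the two products. The insert has no promoter of its own, and the selection cassette that might have driven stray expression is gone. Substantial leak would need an independently expressed copy or abnormal initiation. Constitutive leak would appear in every condition, so the 2% result caps it at a trivial level. Leak confined to the best cocktail and forming a distinct population is far-fetched.

Autofluorescence is covered by the time-matched parental gates, and dead cells and doublets are excluded. Without PHOX2B expression, the profile would resemble the parental one. Stable eGFP can outlast PHOX2B, so some positive cells may have recently switched it off, but sympathetic progenitors normally maintain PHOX2B, making this unlikely to explain a twofold lead.

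The 60% can therefore be read as the approximate fraction of live cells expressing, or very recently expressing, PHOX2B, and that condition is the one to take forward. Because PHOX2B also marks other autonomic and hindbrain cells, sympathetic identity rests on subsequent characterisation with markers such as SOX10, HAND2 and trunk HOX genes, but leakiness is no reason to discount the figure.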